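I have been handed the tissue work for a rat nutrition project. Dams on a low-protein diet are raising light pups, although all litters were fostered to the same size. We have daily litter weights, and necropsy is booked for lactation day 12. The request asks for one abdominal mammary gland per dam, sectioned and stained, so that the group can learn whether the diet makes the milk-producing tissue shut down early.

Litter weight reflects every working gland, so can one gland answer this? In mice, the thoracic #3 glands can involute while the same dam's #4 glands keep normal involution markers. That evidence is thin and may not extend to rats, but I can check by making thoracic and abdominal glands both primary samples.

I will photograph all six pairs before removing any, noting suckled teats and pup deaths. From every dam I will weigh both positions separately, fix one side and freeze the other. Any abnormal gland comes too, with its control counterpart.

Both positions need alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. I will call involution where alveolar loss accompanies higher pSTAT3, more cell death and lower pSTAT5, comparing diets within each position with the dam as the replicate.

If a gland has regressed, I must check whether the pups had abandoned it, since that alone causes involution. If the abdominal gland looks normal, my answer still has to wait for the thoracic slides.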